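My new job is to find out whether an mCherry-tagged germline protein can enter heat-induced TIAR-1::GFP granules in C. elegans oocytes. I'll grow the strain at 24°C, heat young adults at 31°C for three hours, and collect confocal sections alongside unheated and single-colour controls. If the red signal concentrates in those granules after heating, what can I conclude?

These animals will arrive with a particular upbringing, and its effects can linger through a standard assay. Acinetobacter does something comparable, making less biofilm if its starter culture was shaken. In worms, rearing at 24°C nearly abolishes large heat-induced granules in the gonad core, so my cores may well look bare.

To mislead me, though, that loss would have to enter my argument. I'm scoring oocytes, which still form granules after warm rearing, and missing core granules cannot undo recruitment seen elsewhere. A core assay would need rearing at 20°C. For this question I'll keep 24°C and, if the controls are clean, conclude that the tagged protein can join oocyte granules under these conditions.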